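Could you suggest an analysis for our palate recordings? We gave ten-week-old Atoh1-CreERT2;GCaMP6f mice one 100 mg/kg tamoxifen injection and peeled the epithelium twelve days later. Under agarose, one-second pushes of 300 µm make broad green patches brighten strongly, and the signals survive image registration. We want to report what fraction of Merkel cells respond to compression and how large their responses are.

Establish what those patches contain first. This driver can put as much as nine tenths of its oral label outside Merkel cells, and non-Merkel epithelium gives genuine compression responses that survive registration.

1. Stain whole mounts for GFP and the Merkel marker keratin 8 (K8). Since you have patches, divide double-positive area by total GFP-positive area. Do measure this, because the problem is sparsely documented and may vary with reporter and schedule.
2. If overlap is low, move to VGLUT3-Cre;GCaMP6f and repeat the stain. Expect nearly all labeled palatal cells to carry K8, although some sensory neurons also express the reporter.
3. Analyze separate cell bodies of about 9–12 µm, leaving out irregular patches. Use background-corrected (F − F0)/F0, with F0 measured before the push.
4. Finish with 75 mM KCl, and divide compression responders by viable Merkel cells. A fraction near one fifth would be unsurprising.

Describe your present results as coming from labeled epithelial cells, except where you can show that a particular responder is K8-positive.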